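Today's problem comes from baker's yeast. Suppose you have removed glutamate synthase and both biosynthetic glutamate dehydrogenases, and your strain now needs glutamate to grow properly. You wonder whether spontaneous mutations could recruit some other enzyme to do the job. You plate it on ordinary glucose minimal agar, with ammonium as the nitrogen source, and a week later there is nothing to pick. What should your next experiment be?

Many of you will say that two mutations must be needed, multiply their frequencies, and ask for an enormous culture. But that calculation assumes the right mutant could grow on your agar.

Think about what it would be using. An enzyme borrowed from degradation is probably poor at synthesis, and it may need several times the usual ammonium to run backwards fast enough. Your mutant could be sitting there already, unable to make a colony.

So change the ammonium first. Find the highest level your wild type tolerates, and pour a series from the standard recipe up to that level. Put about ten million washed cells on each plate, incubate at the yeast's usual temperature for eight days or longer, and collect late colonies as well as early ones. Include an osmotically matched control, because you are also adding salt.

The evidence for this comes from one bacterial bypass, so let the series tell you whether it holds in yeast. More ammonium is unlikely to help if it is toxic, if another step is limiting, or if no suitable enzyme exists.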